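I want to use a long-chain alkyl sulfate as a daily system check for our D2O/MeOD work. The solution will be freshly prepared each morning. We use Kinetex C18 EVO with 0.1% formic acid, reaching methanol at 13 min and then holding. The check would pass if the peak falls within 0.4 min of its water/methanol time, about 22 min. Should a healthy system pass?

Best answer. Fresh solutions dispose of the usual worry about a deteriorating standard. Your limit, however, suits gradient peaks, and you are applying it across solvents to an isocratic one. Small shifts on a steep slope probably understate how differently two eluents behave on the flat, although the explanation is unsettled.

Your marker sits well along the flat, so expect a healthy system to fail, and perhaps a good column to be replaced. Here, surfactants with a polar head and long apolar tail can appear nearly 10 min ahead of time in D2O/MeOD, as narrower peaks close to the gradient's end.

Record from 11 min until after 22 min, and inspect 13 to 16 min first. If the peak seems absent, search the earlier full scans before lengthening the run. Confirm it by accurate mass and fragments, then set your acceptance limits from repeat injections in D2O/MeOD itself.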